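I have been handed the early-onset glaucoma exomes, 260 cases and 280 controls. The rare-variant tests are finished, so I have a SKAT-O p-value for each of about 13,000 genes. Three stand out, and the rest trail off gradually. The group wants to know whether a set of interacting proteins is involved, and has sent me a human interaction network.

HotNet2 suits this, but it essentially filters the genes I heat, so my shortlist decides the outcome. Heating only significant genes would discard modestly ranked causal ones, and might not even run. A local false discovery rate (FDR) inflection is too unstable, while taking 50 or 100 genes could make most reported genes false.

I'll keep network genes with Benjamini–Hochberg q < 0.5. If fewer than 20 qualify, as I expect, I'll take the network's 20 smallest p-values, significant or not. Those get heat −log p, and everything else gets zero.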